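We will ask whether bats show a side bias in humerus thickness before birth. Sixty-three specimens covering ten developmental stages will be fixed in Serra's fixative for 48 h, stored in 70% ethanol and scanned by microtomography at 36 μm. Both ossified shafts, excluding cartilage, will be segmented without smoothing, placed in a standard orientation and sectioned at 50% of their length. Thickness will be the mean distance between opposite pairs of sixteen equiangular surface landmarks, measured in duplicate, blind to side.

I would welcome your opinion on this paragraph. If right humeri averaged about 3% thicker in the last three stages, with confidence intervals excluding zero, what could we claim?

Serra's fixative does more than fix. Its ethanol and formalin shrink soft tissue, and its acetic acid can dissolve mineral over 48 h, whereas storage in 70% ethanol removes little more. The earliest bone collars could therefore look smaller or disappear. Both humeri share the same bath, however, and the older shafts are the most robust. Mineral loss threatens absolute dimensions and early measurements, but is unlikely to favour the right side consistently.

Unequal ossification at the ends could place the two midpoints at different anatomical levels. Yet a 3% length difference confined to one end moves the midpoint by only 1.5% of shaft length. The nearly cylindrical midshaft would need an implausibly steep taper to turn that into a 3% difference in width.

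Resolution also deserves a calculation. For a late fetal shaft roughly 0.5–1 mm wide, 3% is 15–30 μm, less than one voxel. Averaging eight diameters across many specimens can nevertheless recover such a difference, because voxel rounding mainly adds scatter unless the two sides are consistently positioned differently in the scanner.

The result would support a small rightward directional asymmetry before birth, present in the last three stages sampled. It should be described as the external midshaft diameter of the ossified humerus, since these landmarks do not measure cortical wall thickness. It would not establish wing preference, a genetic cause or persistence into adulthood. Nor would it date the onset, because the same proportional bias could be missed in smaller, less mineralised shafts.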